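When does agreement between analyses count as confirmation? In tests for weak gene flow, several small sets of species can all support an event that disappears once every species is included. Poorly estimated population sizes may contribute. Analyses that share a restriction can agree closely because none of them tests it.

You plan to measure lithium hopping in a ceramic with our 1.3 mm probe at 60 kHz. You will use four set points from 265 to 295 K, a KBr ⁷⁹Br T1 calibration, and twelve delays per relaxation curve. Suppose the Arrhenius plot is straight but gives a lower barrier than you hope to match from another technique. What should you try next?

More delays or another series would be like another small species set. Each would inherit the shared restriction, which here is one way of reading temperature, and could make a biased barrier look more certain.

Near room temperature, KBr T1 can be about 10 K away from the KBr shift thermometer and make an interval look half again as wide as it is. Matching the set-point steps is no protection, since the sample's offset need not be constant. Your barrier would come out roughly a third low, inviting a needless second hopping mechanism. We don't know the cause, and experience elsewhere is mixed, so treat this as a possibility to check.

Return to the same set points, spinning rate and flows, and measure T1, the drift-corrected bromine shift and sealed neat methanol. Compare absolute readings as well as spans. If a second method backs methanol's span within 1–2 K, refit on that scale. If no two agree, report the range of barriers across all three.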